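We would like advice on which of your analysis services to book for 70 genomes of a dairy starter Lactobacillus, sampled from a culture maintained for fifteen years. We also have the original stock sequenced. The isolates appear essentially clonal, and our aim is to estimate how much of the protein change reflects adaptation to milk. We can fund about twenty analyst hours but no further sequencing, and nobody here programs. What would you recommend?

I'd book variant calling against your original stock, followed by a custom analysis of mutation patterns. Skip a standard McDonald-Kreitman analysis, which is unreliable in a clonal culture because harmless and harmful mutations hitchhike with beneficial ones.

I'd divide the hours roughly as follows:

1. Allow eight for quality checks, annotating the stock and calling mutations with breseq, including deletions, insertion sequences and plasmid loss.
2. Use three to build a tree, so that each mutation is counted once per origin, and to flag hypermutators for separate analysis.
3. Spend six on dN/dS, corrected for the mutation spectrum, and on finding genes hit independently more often than chance predicts.
4. Keep three for spreadsheets, figures and methods text that you can use without programming.

If dN/dS exceeds one, the excess gives a conservative estimate of the adaptive share. A ratio of two, for example, implies about half of the amino acid changes. A ratio near or below one doesn't exclude adaptation.

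Ask for a review after the second step. With only a few dozen mutations, the percentage will be too uncertain, and the remaining time is better spent on repeatedly mutated genes. Please include the propagation history when booking, since separately maintained lines strengthen that evidence. Attributing changes specifically to milk would also need growth comparisons with the stock in milk and another medium.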